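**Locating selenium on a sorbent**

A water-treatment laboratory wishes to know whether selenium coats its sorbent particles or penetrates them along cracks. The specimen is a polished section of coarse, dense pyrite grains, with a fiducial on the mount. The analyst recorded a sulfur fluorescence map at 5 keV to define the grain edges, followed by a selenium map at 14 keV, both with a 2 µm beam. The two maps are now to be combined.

Before overlaying sequential maps, consider whether the first exposure could have changed the object's shape. The concern arises with fixed, dried cells, which can shrink during a 5 keV scan. Surface label measured afterwards then appears internal, and fiducial registration cannot repair the error. Cells are therefore mapped at high energy first, though experience of the effect varies among laboratories.

Here the objects are pyrite grains. A dense, crystalline mineral has no soft organic framework to contract under an ordinary mapping exposure. The edges recorded first remain valid, and the analyst's order is acceptable.

Proceed in the normal way. Fit the spectra, align the maps on the fiducial to remove drift and any beam offset, and trace the grains from sulfur. As a routine check, confirm that iron edges in the 14 keV data coincide with those outlines, allowing for the greater depth sampled. Then draw selenium profiles across the grains. Signal confined to the rims indicates a coating, while signal following cracks indicates penetration. No repeat acquisition is needed.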